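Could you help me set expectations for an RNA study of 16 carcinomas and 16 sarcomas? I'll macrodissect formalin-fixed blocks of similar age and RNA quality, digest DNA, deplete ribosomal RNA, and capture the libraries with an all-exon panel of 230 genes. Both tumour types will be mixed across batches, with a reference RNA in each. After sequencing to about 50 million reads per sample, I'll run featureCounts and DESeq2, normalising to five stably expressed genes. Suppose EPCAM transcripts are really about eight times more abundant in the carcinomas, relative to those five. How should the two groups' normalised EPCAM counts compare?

The carcinomas should show roughly eight times the normalised EPCAM counts of the sarcomas, which is a log2 fold change of about 3.

Capture does enrich transcripts unevenly, because probe coverage, GC content and hybridisation efficiency vary between genes. However, you are comparing the same gene, captured by the same probes, in both groups. If EPCAM were recovered twice as efficiently as your five reference genes, its normalised counts would double in carcinomas and sarcomas alike, leaving the ratio at eight. To distort that ratio, efficiency would have to differ with tumour type or abundance. Probes are normally in large excess, so appreciable saturation is unlikely over this range, and similar block ages, similar RNA quality and mixed batches remove the obvious sources of a group difference.

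Your normalisation also suits a small panel, where many genes may really differ between the tumour types. Supply the five genes as controlGenes when estimating DESeq2 size factors, so that those differences do not shift the baseline. With 50 million reads spread over only 230 genes, sequencing depth should be ample even for the lower-expressing group.

Individual tumours will scatter considerably with subtype and tumour content, so the estimate from 16 per group will not be exactly eight, and you should report its confidence interval. You should nevertheless see clearly higher EPCAM in the carcinomas, by about the true factor.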